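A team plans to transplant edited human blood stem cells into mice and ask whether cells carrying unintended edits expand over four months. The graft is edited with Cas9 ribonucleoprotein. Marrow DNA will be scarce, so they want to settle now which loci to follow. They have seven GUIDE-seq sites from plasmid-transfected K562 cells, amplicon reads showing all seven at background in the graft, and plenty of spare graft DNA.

The seven loci were chosen in a different cell type, under different delivery, from the graft. Consider how a locus gets onto that list.

Its expected GUIDE-seq count is roughly proportional to its break frequency in K562, multiplied by the chance of tag capture and recovery. If either is small, it may yield no reads. Its indel frequency in the graft instead depends on cutting by ribonucleoprotein in stem cells and on how often repair leaves a mutation. Prolonged plasmid expression generally raises cutting, but chromatin and repair may differ locus by locus. The first quantity therefore sets no upper bound on the second, and seven negatives can coexist with edited loci elsewhere.

The team thus needs a source of candidates independent of K562, which sequence homology supplies. They should list genomic sites with at most three mismatches in the 19 PAM-proximal bases, add the seven, and deep-sequence the union in graft DNA against matched unedited cells. After confirming weak signals in other donors, they should give edited loci priority in the marrow assay, multiplexing the rest if possible. Any conclusion about expansion covers only the loci followed, above the stated detection limit.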